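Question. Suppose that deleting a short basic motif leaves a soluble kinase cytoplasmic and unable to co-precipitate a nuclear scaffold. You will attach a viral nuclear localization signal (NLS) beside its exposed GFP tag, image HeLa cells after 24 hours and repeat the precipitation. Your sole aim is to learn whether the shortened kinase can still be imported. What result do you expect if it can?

Model answer. A missing part is being replaced with a similar one. Such replacements can hide a function, because the newcomer may take over more jobs than intended. An added NLS might supply a basic binding surface as well as transport, so restored precipitation would not show that the native motif serves only for import.

That ambiguity matters only to a claim about binding, however, and this question concerns entry into the nucleus. The images answer it whether or not the viral signal also touches the scaffold.

Run the rescue as planned. If the kinase can be imported, expect nuclear fluorescence with the added signal and cytoplasmic fluorescence without it.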